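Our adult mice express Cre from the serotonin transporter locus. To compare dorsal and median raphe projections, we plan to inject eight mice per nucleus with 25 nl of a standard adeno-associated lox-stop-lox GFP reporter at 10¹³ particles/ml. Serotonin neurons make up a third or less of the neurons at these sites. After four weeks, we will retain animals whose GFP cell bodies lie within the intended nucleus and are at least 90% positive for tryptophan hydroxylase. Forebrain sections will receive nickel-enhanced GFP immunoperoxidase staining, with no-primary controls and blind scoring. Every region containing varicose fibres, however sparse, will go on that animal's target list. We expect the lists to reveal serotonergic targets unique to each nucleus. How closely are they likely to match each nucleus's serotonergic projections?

Each injection delivers 25 nl at 10¹³ particles/ml, or 2.5 × 10⁸ particles, to a site where at least two thirds of the neurons are not serotonergic. Transient developmental activity of the transporter locus is not a concern, because the reporter arrives in adulthood. Spread into the neighbouring nucleus is addressed by the cell body criterion.

The virus also enters Cre-negative neurons, however, so specificity rests on the stop cassette. Such cassettes can permit some read-through, and their lox sites can recombine during vector production. At this dose, weak GFP expression in some non-serotonergic neurons is a substantial risk.

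The tryptophan hydroxylase criterion does not remove that risk. It allows one labelled cell in ten to be non-serotonergic, and if scored by fluorescence it may miss faint cells altogether. Nickel-enhanced immunoperoxidase can then make weakly labelled axons look as convincing as strongly labelled ones. No-primary controls and blind scoring cannot expose this, since the GFP is real, and varicosities also occur on other kinds of axon.

The scoring rule magnifies the error, because a few stray fibres count as much as a dense terminal field. Non-serotonergic neurons in the two nuclei have their own projections, so false targets could recur across all eight mice and appear unique to one nucleus. They could also make a truly unique target appear shared. Meanwhile, a small injection may miss some real projections.

The lists should therefore capture the major serotonergic projections, but they risk including non-serotonergic ones and are least trustworthy for sparse, apparently unique targets. The comparison should proceed with Cre-negative littermates injected at each site using the same lot, dose and staining, and with each claimed unique target confirmed by colabelling its GFP fibres for serotonin or its transporter.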